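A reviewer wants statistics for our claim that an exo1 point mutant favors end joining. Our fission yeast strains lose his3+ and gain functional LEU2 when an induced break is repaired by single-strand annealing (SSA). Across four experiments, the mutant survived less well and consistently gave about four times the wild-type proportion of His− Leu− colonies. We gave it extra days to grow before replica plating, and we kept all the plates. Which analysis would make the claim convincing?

The claim needs junction sequences before it needs statistics. A Leu− colony may carry a correctly rebuilt LEU2, so anything up to your whole double-negative class could be SSA. Four experiments would repeat that scoring error four times, and extra growing days do not exclude it. Its cause is unknown and the evidence is narrow, so test your own strains.

1. Return to the nonselective plates and sequence the reporter in about 20 double negatives per strain, including parental and Leu+ controls. Intact LEU2 with the intervening segment deleted means SSA. Accept end joining only from an observed junction, and list PCR failures as unresolved.

2. Multiply each strain's double-negative count by the fraction confirmed as SSA, add its His− Leu+ count, and divide by total colonies. Correct for uninduced background, and give a binomial interval for the confirmed fraction.

3. Run a qPCR time course of the rebuilt junction, scaled to each strain's 24-hour value. Measure cutting too, since slow cutting also postpones product.

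If the junctions are normal and product comes late, revise the claim to delayed or inefficient SSA. If the junctions match your plate calls, keep those counts.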